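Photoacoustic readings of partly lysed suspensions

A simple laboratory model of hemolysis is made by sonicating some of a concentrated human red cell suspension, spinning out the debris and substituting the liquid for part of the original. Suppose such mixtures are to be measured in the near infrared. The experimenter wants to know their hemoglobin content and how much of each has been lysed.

Although lysis only releases hemoglobin, apparent total hemoglobin, T, falls roughly in proportion to the spun lysate added, up to 30%. Estimate that fraction as 1 − T/T0, taking T0 from the same suspension unlysed. Spinning may itself remove hemoglobin, so test unspun lysate before measuring hemolysed blood. Compare a 30:70 lysate mixture with intact suspension at verified equal hemoglobin, including a saline dilution that must lower the signal. If lysate also lowers it, try unspun standards and validate them against free hemoglobin. Otherwise, keep the hemoglobin calibration through 30% lysis and measure lysis from the supernatant.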